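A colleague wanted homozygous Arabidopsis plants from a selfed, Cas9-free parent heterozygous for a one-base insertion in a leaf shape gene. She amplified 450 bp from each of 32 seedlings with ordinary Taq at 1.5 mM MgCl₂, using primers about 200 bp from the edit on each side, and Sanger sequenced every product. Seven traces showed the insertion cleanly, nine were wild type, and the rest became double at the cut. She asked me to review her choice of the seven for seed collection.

These traces come from copying both alleles with primers that match each equally well, then reading the bases between them. A heterozygote gives overlapping peaks beyond the insertion because its two products are one base out of register. A homozygote gives a single sequence throughout.

A one-base insertion and standard magnesium would concern me if she had placed a wild-type primer across the cut and scored whether a band appeared. Taq can extend such a primer on the mutant allele, hiding homozygotes. That design calls for checking both hotter annealing and reduced magnesium on known mutants, because what works varies among labs.

Her primers sit far from the insertion, however, and none of her calls depends on selective priming. The double traces in the siblings also show that both alleles amplify. Her conditions are appropriate, and a titration would add nothing.

After the routine look at trace quality around the insertion, she should record the seven as homozygous and collect their seed as planned.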